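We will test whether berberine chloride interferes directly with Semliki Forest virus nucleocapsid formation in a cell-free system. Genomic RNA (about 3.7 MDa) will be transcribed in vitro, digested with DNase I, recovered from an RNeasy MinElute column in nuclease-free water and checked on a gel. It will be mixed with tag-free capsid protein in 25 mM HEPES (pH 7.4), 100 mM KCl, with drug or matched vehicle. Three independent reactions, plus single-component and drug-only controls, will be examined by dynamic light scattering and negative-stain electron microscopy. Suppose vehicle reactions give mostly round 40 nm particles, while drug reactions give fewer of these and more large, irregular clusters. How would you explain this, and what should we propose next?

One consideration is the state of the RNA, since column purification and elution in water can leave it expanded. However, much of its secondary structure reforms quickly in 100 mM KCl, and alphavirus capsid protein packages a wide range of nucleic acids without needing one native fold. To undermine the comparison, the preparation would have to prevent normal assembly. The round 40 nm particles in vehicle reactions are the expected size for cores, and both arms receive the same RNA, so this concern does not hold up.

Another possibility is that the clusters are precipitated drug or a staining artefact. Berberine chloride is less soluble in chloride-containing buffer, and a few large objects can dominate light scattering. The drug-only control should reveal precipitation, however, and drug crystals alone would not explain the loss of normal particles by microscopy. Clusters seen both in solution and on grids are also unlikely to arise from staining.

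Provided those controls are clear, the likeliest explanation is that berberine directly disturbs nucleocapsid formation in this system, diverting capsid protein and RNA into irregular aggregates. As a planar cation that binds nucleic acids, it plausibly alters the RNA or its contacts with capsid, although protein binding or clumping of finished cores remains possible.

The next step is a dose series with sedimentation or native gel analysis to quantify cores, comparing drug added before and after assembly to separate misassembly from clumping. Berberine should also be titrated against RNA and protein separately, using its fluorescence to follow binding and an unrelated RNA to test specificity. Examining nucleocapsids from treated, infected cells would then test whether the effect contributes to antiviral activity.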